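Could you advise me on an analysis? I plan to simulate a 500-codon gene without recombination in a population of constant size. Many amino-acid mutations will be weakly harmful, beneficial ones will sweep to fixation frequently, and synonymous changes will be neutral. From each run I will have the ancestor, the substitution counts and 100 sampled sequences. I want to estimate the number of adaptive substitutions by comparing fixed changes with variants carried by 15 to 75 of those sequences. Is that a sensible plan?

Change the upper limit, and count every variant whose derived (non-ancestral) form appears in 15 to 99 of your sequences.

In fully linked simulations like yours, each sweep can drag weakly harmful mutations to fixation. A McDonald–Kreitman estimate based only on variants at 15–75% counts these hitchhikers as adaptive, so it comes out too high. Including the unfixed variants above 75% reduces that bias.

1. Count the amino-acid substitutions, kA, and the synonymous substitutions, kS.
2. Count the amino-acid variants, PA, and the synonymous variants, PS, present in 15 to 99 sequences.
3. Estimate adaptive substitutions as kA − kS × PA/(PS + 1).
4. Resample whole sequences with replacement and recalculate to obtain an interval.

Some excess may remain, and the improvement is smaller when beneficial mutations compete with one another. Your original window is the less biased one in runs with few weakly harmful mutations. For the runs you describe, list the 15–75% figure for comparison and use the wider window as your main estimate.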